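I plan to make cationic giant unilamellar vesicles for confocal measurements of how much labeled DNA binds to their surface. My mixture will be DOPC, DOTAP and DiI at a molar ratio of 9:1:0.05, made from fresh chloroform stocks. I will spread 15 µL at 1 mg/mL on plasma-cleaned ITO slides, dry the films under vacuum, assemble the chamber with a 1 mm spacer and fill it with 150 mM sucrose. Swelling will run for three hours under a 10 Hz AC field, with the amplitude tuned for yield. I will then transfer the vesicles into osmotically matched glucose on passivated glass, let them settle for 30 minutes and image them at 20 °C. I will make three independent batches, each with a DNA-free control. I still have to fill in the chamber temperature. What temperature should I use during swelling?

The film needs to be fluid while it swells, and both of my main lipids already are at room temperature. DOPC melts at about minus 17 °C, and DOTAP, with the same oleoyl chains, melts near or below freezing. DiI makes up only about half a mole percent, too little to change that. The usual reason for heating an electroformation chamber is to get a saturated lipid above its transition or keep a mixture from separating, and neither applies here. I also have no phase boundary to cross on the way to imaging at 20 °C.

Could extra warmth still help? It would speed hydration and soften the membranes a little, but once the bilayers are fluid the gain should be small, and three hours is ample for a thin film. Meanwhile, the costs keep rising with temperature. Unsaturated chains oxidize faster beside the electrodes, and ester hydrolysis releases fatty acids that could offset some of the positive charge. Since DNA binding depends on that charge, a slightly larger harvest would be a poor trade. Any evaporation from a warm chamber would also concentrate the sucrose and upset the match with glucose.

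The charged lipid does not give me a reason to heat either. Ten percent DOTAP should mix well with DOPC, and repulsion between bilayers in salt-free sucrose tends to help them separate. Some may cling to the plasma-cleaned ITO, but I have no reason to think warming would reliably fix that, and I am already tuning the amplitude for yield. Fresh stocks and vacuum drying deal with degraded starting material and residual chloroform, while three independent batches will show how reproducible the binding is.

I am confident that heating is unnecessary for this mixture. I will swell at room temperature, entering 20 °C in the protocol to match the imaging, and go ahead with the rest as written.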